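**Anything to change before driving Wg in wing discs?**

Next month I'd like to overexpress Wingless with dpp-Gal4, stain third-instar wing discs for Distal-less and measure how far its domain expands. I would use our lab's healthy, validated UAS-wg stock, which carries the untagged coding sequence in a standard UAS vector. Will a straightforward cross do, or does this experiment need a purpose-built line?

**Accepted answer**

Cross the stock you have to dpp-Gal4, with the usual controls. Raise driver-only and UAS-only larvae at the same temperature as the experimental ones, dissect them at the same stage and image everything with identical settings. A Wg stain will confirm ectopic protein along the dpp stripe, and the UAS-only discs will show whether the transgene does anything by itself.

The backbone becomes a concern when you are making new transformants. Injecting pUASTattB that carries untagged Wg, Wnt2, Wnt4, Wnt6 or Wnt10 can kill the recipients as larvae or pupae, quite possibly from ligand made without any driver. Whether Wg does so differs among labs, and some get perfectly good lines. Someone starting from DNA should therefore choose pJFRC81-Insulated-GGA at ZH-86Fb and compare first-batch survival with that of a benign construct.

Your stock is already established, healthy and known to work. You have no embryos to inject and no founders to recover, so rebuilding it would spend months on an obstacle you don't face. Start collecting virgins and set up the cross.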